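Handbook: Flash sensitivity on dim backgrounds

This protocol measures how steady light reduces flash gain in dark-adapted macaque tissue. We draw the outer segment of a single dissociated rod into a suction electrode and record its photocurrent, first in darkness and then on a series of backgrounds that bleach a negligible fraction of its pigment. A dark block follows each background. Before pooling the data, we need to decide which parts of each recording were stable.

Use the dark blocks as your stability check. That practice fails in On parasol ganglion cells, where the retinal circuit suppresses weak dark responses by an amount that depends on earlier light. A dissociated rod has no such circuit, so the standard procedure applies.

1. Record dim and saturating flash responses in darkness first. These establish the starting sensitivity, kinetics and circulating current.
2. Let the current settle on each background before testing, because measurements during the transition mix adaptation states.
3. Divide the baseline-subtracted amplitude by flash strength to obtain gain. Keep these responses small so that they stay in the linear range.
4. Return to darkness, wait for the current to level off, and repeat the original flashes. With negligible bleaching, a healthy rod should recover its starting values.
5. Exclude stretches where dark gain or saturating amplitude remains shifted beyond trial-to-trial uncertainty, since this suggests a change in the cell or its position in the electrode.
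6. Normalize the accepted gains to dark gain, so that rods of different sensitivities can be pooled.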